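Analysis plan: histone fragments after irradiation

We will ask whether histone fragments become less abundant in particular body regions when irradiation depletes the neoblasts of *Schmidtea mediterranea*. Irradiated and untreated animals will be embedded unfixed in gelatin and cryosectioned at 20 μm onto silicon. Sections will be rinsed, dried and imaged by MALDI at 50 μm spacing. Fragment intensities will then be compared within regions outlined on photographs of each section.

Both groups will be dried with supercritical CO₂, because nitrogen and desiccator drying each crack rinsed, unfixed planarian sections. Supercritical drying minimizes this, although the improvement has been seen rather than measured, so we will photograph sections before and after.

Rinsed sections will be submerged in 10 ml of 100% isopropanol. We will fill the chamber with bone-dry liquid CO₂, slowly for 90 s and normally for 30 s, then purge for 4 min. After 4 min above 1200 psi and 31 °C, we will bleed slowly to 550 psi, vent and apply matrix.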